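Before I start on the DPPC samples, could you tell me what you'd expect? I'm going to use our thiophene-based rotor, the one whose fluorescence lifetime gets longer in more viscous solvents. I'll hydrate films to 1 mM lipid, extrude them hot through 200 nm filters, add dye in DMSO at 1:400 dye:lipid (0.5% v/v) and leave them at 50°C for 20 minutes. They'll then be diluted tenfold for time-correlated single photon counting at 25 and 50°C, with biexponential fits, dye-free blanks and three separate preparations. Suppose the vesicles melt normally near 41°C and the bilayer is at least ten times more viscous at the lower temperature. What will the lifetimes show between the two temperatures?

Your two measurements differ in temperature as well as viscosity, and that will not cancel. Heating can speed nonradiative decay directly, but this would normally shorten the lifetime at 50°C, reinforcing the effect of melting. It complicates conversion to viscosity without threatening the direction.

The dye's surroundings may also differ. Gel-phase DPPC could push some rotor towards the interface, into clusters or into water, particularly after dilution to 0.1 mM lipid. To reverse the result, most of the emission would have to come from these displaced or quenched molecules. That seems unlikely after loading into fluid bilayers at only 1:400, and freely rotating dye in water should contribute few photons. The remaining 0.05% DMSO is negligible.

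I would expect a clearly longer mean lifetime at 25°C and a shorter one at 50°C, with the steepest change near 41°C if you add intermediate temperatures. The ratio will probably be well below the viscosity ratio, roughly two to several fold, because rotor responses are usually sublinear and can plateau in a gel. Compare intensity-weighted mean lifetimes, since the two fitted components need not represent separate phases, and use temperature-matched calibrations if you want apparent viscosities.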